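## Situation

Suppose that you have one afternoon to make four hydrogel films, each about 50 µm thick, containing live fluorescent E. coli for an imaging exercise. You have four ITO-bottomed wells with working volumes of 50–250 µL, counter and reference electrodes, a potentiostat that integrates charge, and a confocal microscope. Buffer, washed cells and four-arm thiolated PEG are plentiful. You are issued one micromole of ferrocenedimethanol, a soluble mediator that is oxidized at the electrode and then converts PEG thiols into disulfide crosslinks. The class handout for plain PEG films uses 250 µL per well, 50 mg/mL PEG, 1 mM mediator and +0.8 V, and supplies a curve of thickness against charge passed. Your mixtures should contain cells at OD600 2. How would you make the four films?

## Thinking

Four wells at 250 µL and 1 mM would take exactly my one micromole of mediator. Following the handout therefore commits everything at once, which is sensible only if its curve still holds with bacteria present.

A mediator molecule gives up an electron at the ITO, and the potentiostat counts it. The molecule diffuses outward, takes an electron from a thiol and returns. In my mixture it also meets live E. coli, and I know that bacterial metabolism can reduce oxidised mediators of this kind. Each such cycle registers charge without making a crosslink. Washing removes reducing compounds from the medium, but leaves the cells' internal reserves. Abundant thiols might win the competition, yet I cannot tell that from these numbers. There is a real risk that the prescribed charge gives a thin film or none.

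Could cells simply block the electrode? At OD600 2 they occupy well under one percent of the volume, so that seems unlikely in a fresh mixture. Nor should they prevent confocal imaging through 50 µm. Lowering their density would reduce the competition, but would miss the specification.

Could I make up the loss by passing more charge? That works only if a useful share of the oxidant escapes the cells. If they reduce it about as fast as it arrives, a longer run mostly adds empty cycles. I need a faster supply. More voltage should not provide it, because +0.8 V is already well beyond the mediator's oxidation potential and delivery is limited by diffusion. That flux scales with concentration, whereas the cells can supply electrons only at a finite rate, so more concentrated mediator should leave a larger share for the thiols.

My allowance fixes the amount, but I can choose the volume. Even over a square centimetre, a 50 µm film occupies only 5 µL. Putting each well's 250 nanomoles into the minimum 50 µL gives 5 mM and still covers all four wells. I cannot calculate how badly 1 mM would perform, but concentrating costs no extra material and directly addresses the risk.

I will use 50 µL per well containing 5 mM mediator, 50 mg/mL PEG and freshly mixed cells at OD600 2, at +0.8 V with both electrodes immersed. Since the handout's curve may not apply, I will grow the first film in short steps, saving its liquid while I rinse and measure by confocal. The time that gives about 50 µm then sets the other three.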